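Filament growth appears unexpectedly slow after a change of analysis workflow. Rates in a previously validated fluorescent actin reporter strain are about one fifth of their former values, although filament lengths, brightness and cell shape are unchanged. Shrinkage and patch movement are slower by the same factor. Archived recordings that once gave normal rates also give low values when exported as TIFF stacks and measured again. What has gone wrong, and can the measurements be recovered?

The frame interval is almost certainly being lost or misread in the TIFF workflow. Unchanged lengths clear the spatial calibration, and the archived recordings rule out biology. For example, frames acquired every 0.2 seconds but read as one second apart give exactly one fifth of the rate.

The measurements are recoverable:

- Get the true interval from the original timestamps or acquisition log, rather than the exposure time.
- Enter it in the analysis software (Image, then Properties in Fiji), and check that export preserved the frame count.
- Reanalyse, or multiply each rate by the assumed interval divided by the true one. Do this per recording, since settings may differ.

Confirm that one archived movie returns its original rate, then correct lifetimes and event frequencies too. Rerun any tracking that used speed or duration thresholds.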